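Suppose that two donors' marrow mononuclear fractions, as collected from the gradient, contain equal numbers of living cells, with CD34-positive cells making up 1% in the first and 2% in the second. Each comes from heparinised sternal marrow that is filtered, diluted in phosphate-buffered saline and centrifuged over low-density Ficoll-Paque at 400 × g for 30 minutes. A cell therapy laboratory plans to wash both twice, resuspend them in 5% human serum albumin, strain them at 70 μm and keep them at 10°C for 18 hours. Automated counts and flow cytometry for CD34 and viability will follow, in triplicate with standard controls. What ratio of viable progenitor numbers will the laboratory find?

The laboratory should find a ratio of about 1:2, with the second donor providing twice as many viable CD34-positive cells. For every 100 million living cells collected, the first fraction starts with 1 million progenitors and the second with 2 million. Washing will lose some cells, but identical handling should remove a similar share from each, and single progenitors pass easily through a 70 μm strainer.

Could cell death overnight shift the ratio? It would have to affect the donors unequally. If each preparation retains, say, 80% of its progenitors, the counts become 0.8 and 1.6 million, which is still 1:2. To erase the difference, recovery from the second donor would have to be half that from the first. Nothing here suggests that, since CD34-positive cells tolerate 18 hours in cool albumin well and the gradient has removed most of the short-lived granulocytes.

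Both absolute counts will therefore be somewhat lower than at collection, while the twofold difference remains, within ordinary handling and counting variation.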